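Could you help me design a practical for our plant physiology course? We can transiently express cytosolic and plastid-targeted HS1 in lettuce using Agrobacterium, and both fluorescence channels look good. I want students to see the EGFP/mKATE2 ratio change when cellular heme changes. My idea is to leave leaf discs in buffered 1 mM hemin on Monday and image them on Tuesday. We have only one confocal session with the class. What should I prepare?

Build the practical around the leaf's own heme synthesis. A hemin bath without surfactant can produce no detectable change, even in the cytosol, leaving students to conclude that a good sensor is broken. Poor uptake is the probable but unproven reason. That evidence comes from Nicotiana benthamiana discs, and other labs have had mixed results, so rehearse the following in lettuce first.

1. Cut discs from leaves of similar age on at least three plants, spreading each plant's discs across treatments. Young leaves tend to have more labile heme, particularly in plastids.
2. To raise heme, supply its precursor, 5-aminolevulinic acid (ALA), at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4. Incubate for about 24 hours in darkness.
3. To lower heme, block ALA synthesis with 0, 125, 250 and 500 µM gabaculine for 24 hours. Go higher if the effect is weak.
4. Include your hemin bath with its own vehicle control. If ALA works and hemin does not, suspect delivery.
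5. Image at fixed settings. In each region, divide summed EGFP by summed mKATE2, then divide by the mock ratio for that compartment. Heme quenches EGFP, so expect values below 1 with ALA, above 1 with gabaculine and probably near 1 with hemin.
6. Confirm that untreated cells give similar ratios whether they express the sensor strongly or weakly.
7. For the class, use the clearest dose of each compound and the matching mocks.

Your two compartments are good choices, and mitochondria would also be suitable. Do not add a nuclear sensor, since nuclei hardly respond to either compound.

Have students report relative changes, because the ratios do not give concentrations. I would also skip a confirmatory heme extraction. Total heme can hold steady while the labile pool moves, and Agrobacterium contributes heme of its own.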